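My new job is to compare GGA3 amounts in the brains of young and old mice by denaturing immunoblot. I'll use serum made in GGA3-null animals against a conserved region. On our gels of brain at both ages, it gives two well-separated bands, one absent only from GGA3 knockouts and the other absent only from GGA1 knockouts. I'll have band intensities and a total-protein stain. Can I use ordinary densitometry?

A blot separates proteins before the serum sees them, so a paralog running elsewhere adds nothing to my band. Knockout-raised serum can bind a relative the host makes, which accounts for the GGA1 band. In stained cells I'd lose that separation, and especially with little GGA3, I'd need abundance checks and null cells retaining GGA1 before trusting the signal. Here the bands are resolved and already genetically assigned. I'll box the GGA3 band alone, stay within the linear range, normalize to total protein and compare the ages as usual.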